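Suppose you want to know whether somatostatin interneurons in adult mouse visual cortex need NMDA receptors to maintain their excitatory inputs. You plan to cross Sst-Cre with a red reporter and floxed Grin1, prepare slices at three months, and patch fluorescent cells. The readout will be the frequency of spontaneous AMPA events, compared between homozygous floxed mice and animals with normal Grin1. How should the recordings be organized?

**1. Can every fluorescent mutant cell be counted as a knockout?**

Not without checking. A cell can express the reporter and keep its NMDA current. In young Htr3A-Cre;Ai14;Grin1 flox/flox mice, about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1, and only about a quarter lose all synaptic NMDA current. Averaging such a mixture dilutes any effect of the loss. With Nkx2.1-Cre, however, loss in neurogliaform cells is nearly complete by days 16–21. Neither pattern establishes what happens with your driver in adult cortex.

**2. How do you find out?**

At three months, record about 15 labeled mutant cells from several animals, plus controls matched for age and lineage. With inhibition blocked, measure the peak evoked AMPA current at −70 mV. Add 5 μM DNQX, leave the stimulus unchanged, and measure the peak NMDA current at +50 mV. Divide the NMDA amplitude by the AMPA amplitude.

The controls should give a clear lower limit. Use that as your cutoff, since the value of 1 belongs to the Htr3A preparation. Mutant cells above your limit are escapers. Confirm that those below it have small or absent NMDA currents under comparable stimulation, because a larger AMPA current also lowers the ratio.

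**3. How does the answer change the experiment?**

If loss is mosaic, measure the ratio in every cell after collecting its spontaneous events, and analyze the two classes separately. Escapers provide controls within the same slices, but they may have partial loss, so also record reporter-negative interneurons in mutant slices and keep the wild-type animals. If those three groups agree and only cells below the cutoff differ, that supports a cell-autonomous effect. If they disagree, consider partial loss, network effects or lineage differences.

Pool the labeled cells only if nearly all lack NMDA current. If many overlap the control range, classify each one and schedule extra recordings.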